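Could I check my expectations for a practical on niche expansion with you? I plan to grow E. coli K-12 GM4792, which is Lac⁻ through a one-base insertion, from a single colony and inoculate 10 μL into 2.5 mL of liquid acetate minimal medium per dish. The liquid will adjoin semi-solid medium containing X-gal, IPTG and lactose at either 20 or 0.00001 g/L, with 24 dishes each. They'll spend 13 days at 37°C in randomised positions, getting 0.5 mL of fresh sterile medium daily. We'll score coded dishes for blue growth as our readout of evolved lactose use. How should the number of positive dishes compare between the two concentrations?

The comparison depends on how often revertants arise and whether they can then multiply. Acetate should support roughly 10⁸ to 10⁹ cells per dish, with daily feeding adding further divisions. At a rough frameshift reversion rate of 10⁻⁹ to 10⁻⁸ per division, revertants should arise in many dishes in both treatments over 13 days.

Their prospects differ enormously. Lactose at 20 g/L can support upwards of 10⁹ cells per mL, so a revertant reaching it can form visible growth within days. At 0.00001 g/L, there are only 10 ng per mL, enough for roughly 10⁴ cells. Revertants there could still grow on acetate and cleave X-gal, but they would remain a tiny minority among parental cells. Galactose released from X-gal offers little extra carbon compared with the acetate. Slight leakiness of the frameshift could tint dense parental growth, but that would be faint and diffuse.

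Contamination during 13 days of top-ups could also produce blue growth. However, an intruder would have to enter despite sterile handling, grow in minimal medium at 37°C and cleave X-gal. That might affect an occasional dish, but it would have to happen repeatedly to rival reversion in such large resident populations.

Clearly more dishes should therefore be positive at 20 g/L, with none or very few at 0.00001 g/L. The exact count depends on the reversion rate and on access to the semi-solid medium. Positives should be scored as distinct, strongly blue growth, and restreaking on lactose minimal agar will confirm heritable lactose use.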